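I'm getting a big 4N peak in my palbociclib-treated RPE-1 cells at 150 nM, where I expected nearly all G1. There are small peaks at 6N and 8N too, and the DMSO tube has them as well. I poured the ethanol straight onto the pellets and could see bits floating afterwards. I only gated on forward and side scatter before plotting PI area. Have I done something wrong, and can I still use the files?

That 4N peak is most likely pairs of G1 cells stuck together, and your files are probably usable. Pouring ethanol onto a pellet fixes cells in clumps, which scatter gating won't fully remove. The 6N and 8N peaks, present in DMSO too, fit groups of three and four.

Plot PI area against PI width and keep the narrow-width population, or use area against height and keep the diagonal. Doublets are wider, with less height for their area. Check the gate on each sample, taking care to keep the real G2/M cells in DMSO. The 6N peak should disappear and the treated 4N peak should shrink sharply.

If you saved neither parameter, try forward scatter height or width. Failing that, software aggregate modelling gives a rough estimate, but I'd repeat for reportable numbers. Any leftover sample can be filtered and rerun.

Next time, resuspend the pellet completely in 300 µL cold PBS, then add 700 µL cold ethanol dropwise while gently vortexing. Pass the stained cells through a 40 µm mesh and run slowly, recording area, height and width.

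If a substantial singlet 4N peak remains, check the arrest with an EdU pulse after 24 hours of treatment. Continued incorporation suggests incomplete arrest, so try fresh drug and compare 150 nM with 500 nM and 1 µM.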